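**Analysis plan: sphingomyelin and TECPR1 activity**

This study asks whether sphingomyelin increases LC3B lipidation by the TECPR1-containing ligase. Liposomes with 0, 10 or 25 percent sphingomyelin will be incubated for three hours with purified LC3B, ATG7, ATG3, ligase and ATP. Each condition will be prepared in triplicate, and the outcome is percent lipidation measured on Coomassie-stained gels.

We will pellet the liposomes (180,000 × g, 30 minutes) before adding sample buffer, verify that each composition sediments, and run equal proportions of pellet and supernatant. Percent lipidation will be 100 times the fast pellet band divided by all LC3B in both lanes.

Separation is necessary because ATG7 and ATP produce soluble AMPylated LC3B, which can co-migrate with LC3B-II and make an inactive composition look active. Every composition will have a no-ATG3 control to expose this intermediate. A no-ATP control cannot do so, since it abolishes both species.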